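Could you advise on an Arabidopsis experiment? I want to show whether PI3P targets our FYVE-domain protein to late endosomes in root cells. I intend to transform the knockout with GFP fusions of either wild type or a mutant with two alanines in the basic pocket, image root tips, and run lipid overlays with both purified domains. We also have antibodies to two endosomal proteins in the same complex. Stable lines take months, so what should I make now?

Make the two single mutants as well. If your double fails on the overlay and turns cytosolic, it could still have left endosomes because it lost a protein contact.

That happens with the PX domain of human TKS5 in cells overexpressing MT1-MMP. The R93A half of its usual double mutant retains most lipid-strip binding but loses MT1-MMP association and endosomal localisation. The R42A half loses strip binding, still associates and mostly localises. Whether a plant FYVE domain behaves similarly is something you must check.

Put all four versions through overlays and imaging, quantifying GFP within segmented endosomes in roots with comparable protein and partner levels. Immunoprecipitate each, both full length and as the domain alone, and blot for your two complex members. Separately, follow wild type during acute PI3P depletion alongside vehicle. If a partner emerges, disrupt it in plants lacking its native copy, which could otherwise conceal the dependence.

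Should either single bind PI3P yet stay cytosolic, follow up the partners. Transform all four constructs in this round.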